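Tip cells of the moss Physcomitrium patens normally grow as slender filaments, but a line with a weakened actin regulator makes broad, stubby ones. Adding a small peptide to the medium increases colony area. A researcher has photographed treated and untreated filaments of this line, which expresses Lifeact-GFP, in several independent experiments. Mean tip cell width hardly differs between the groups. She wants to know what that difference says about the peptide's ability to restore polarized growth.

Begin with what sets a measured width. Let w be normal width and D the excess caused by the mutation. Suppose the peptide removes a fraction s of that excess. Lifeact binds actin and alters its dynamics, so allow it to remove a fraction r. As a simple illustration, let each act on whatever defect the other leaves.

1. Without the reporter, untreated width is w + D and treated width is w + D(1 − s). Their difference, the rescue, is R₀ = Ds.

2. With the reporter, the widths are w + D(1 − r) and w + D(1 − r)(1 − s). The rescue is R₁ = Ds(1 − r).

3. Her photographs supply only R₁. It approaches zero when s is small or when r is large, so more tagged cells cannot separate these explanations. Disordered actin does not establish that r is zero, because shape can improve while actin remains abnormal.

4. She must therefore grow mutant and wild type, each with and without reporter and peptide, and measure calcofluor-stained outlines alongside growth. Untreated untagged width minus untreated tagged width estimates Dr. The wild types reveal general effects on width.

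5. In each independent experiment, she calculates masking as M = R₀ − R₁, which equals Dsr in this model. Across n experiments, its confidence interval is the mean ± t × SD/√n, with n − 1 degrees of freedom. This estimate does not require the model to hold. If baseline or response shifts, she should use untagged moss and phalloidin.

6. The fraction s may itself be small because cells destroy the peptide. She can delete a degrading enzyme, measure growth across twofold dilutions, and image at an effective dose beside untreated double mutants. Stronger rescue suggests the intact peptide acts, a higher required dose implicates its products, and no change is ambiguous.

The evidence for masking comes from a single yeast mutant, so r could be zero in moss. A positive M would not prove a shared mechanism. If clearly broad untagged cells grow better without narrowing, the reporter does not explain her result.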